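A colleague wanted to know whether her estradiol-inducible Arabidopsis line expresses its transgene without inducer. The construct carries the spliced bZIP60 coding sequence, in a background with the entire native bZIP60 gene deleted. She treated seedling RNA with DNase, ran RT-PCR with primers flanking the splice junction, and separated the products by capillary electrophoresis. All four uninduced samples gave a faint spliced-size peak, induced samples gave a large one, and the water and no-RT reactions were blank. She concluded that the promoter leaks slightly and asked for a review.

Check each uninduced sample against its own no-RT reaction first. The integrated transgene gives the same product as its transcript, so leftover DNA is the main alternative explanation. Her no-RT reactions are blank, which supports an RNA origin, and the blank water reaction argues against contaminated reagents.

A faint peak at this position deserves more suspicion when the tube contains plenty of unspliced bZIP60. PCR across that template's double hairpin appears to generate a little spliced-size product, and the remedy is to amplify genomic DNA in parallel and subtract its signal. Her plants, however, have lost the whole native gene and carry only the already spliced sequence. They contain no unspliced template from which that artifact could arise. Subtracting a wild-type genomic signal would remove a background that her samples do not have, while genomic DNA from her own line would simply amplify the transgene.

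The ordinary analysis therefore applies, and she can finish it as follows.

1. Confirm against the size standard that the faint peak coincides with the product from induced seedlings.

2. Verify that it stands clear of baseline noise in each biological replicate, and that it is not carryover from a strong induced sample in an earlier injection.

3. If she wants a number, dilute the cDNA to find the range in which peak area follows input. The induced samples will probably need much greater dilution.

4. Correct the areas for dilution, normalize them to a stable reference transcript also measured in its linear range, and express uninduced expression relative to induced expression, with the spread among replicates.

Her conclusion is sound. She can report that the line produces a low level of transgene RNA without estradiol. Because the construct needs no splicing, this finding describes the promoter and says nothing about IRE1 activity.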